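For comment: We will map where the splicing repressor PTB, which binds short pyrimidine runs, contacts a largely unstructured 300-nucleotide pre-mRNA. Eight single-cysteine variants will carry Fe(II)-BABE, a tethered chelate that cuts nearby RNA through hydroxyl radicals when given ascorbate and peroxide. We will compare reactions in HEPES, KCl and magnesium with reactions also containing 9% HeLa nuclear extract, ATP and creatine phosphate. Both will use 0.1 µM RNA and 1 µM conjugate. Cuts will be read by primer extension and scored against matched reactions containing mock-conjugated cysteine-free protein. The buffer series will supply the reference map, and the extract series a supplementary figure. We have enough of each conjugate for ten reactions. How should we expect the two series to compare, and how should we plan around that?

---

The natural expectation is a clean map in buffer and a fainter copy in extract, so I would start with what extract adds that could weaken cutting. It brings protein, some peroxide-destroying activity and usually glycerol, probably about 2% at your dilution. These consume radicals or their precursor, but a tethered radical travels only a nanometre or two to its target, so close contacts should be dimmed without disappearing. Extract nucleases will add primer extension stops, but these also appear in your matched cysteine-free lanes. Endogenous PTB will compete, although 1 µM conjugate should outnumber it. None of this makes the extract series unusable.

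Extract also brings many other RNA-binding proteins, which raises the question of what happens without them. In buffer, you have ten PTB molecules per RNA and no competitor. PTB has four RNA-binding domains with similar, loose preferences for short pyrimidine runs, and an unstructured 300-nucleotide RNA offers many such runs with little to fix their arrangement. Any one cysteine could therefore sit at many positions across the population. Its cuts would be spread thinly, or would fall at the same runs for every variant. Subtracting the mock lane cannot correct this, because the cuts come from real binding.

In extract, other proteins should cover weak sites, other nucleic acids should absorb spare PTB, and partners may hold it in one arrangement. That could concentrate cutting into bands that stand above background even if total cleavage falls.

I therefore think it somewhat more likely than not that extract will give the sharper, more variant-specific map, while buffer gives diffuse or redundant cutting. That risk is large enough that I would not assign the main figure yet.

Spend two reactions of each conjugate on one side-by-side comparison, and judge each condition by whether it gives discrete cuts that differ between variants. Then use four to replicate the better condition and two to repeat the other, leaving two spare. Plan on the extract series becoming your reference map unless that first comparison favours buffer.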